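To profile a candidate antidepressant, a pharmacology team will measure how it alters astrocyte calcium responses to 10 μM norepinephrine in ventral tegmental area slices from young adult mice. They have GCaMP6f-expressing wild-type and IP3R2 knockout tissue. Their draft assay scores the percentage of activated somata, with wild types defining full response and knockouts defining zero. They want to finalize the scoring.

**1. What needs verifying first?**

Their own wild types must respond. Practically all somata can at 10 μM, but labs disagree for unresolved reasons, and even 40 μM may seem inactive.

**2. Can knockouts define zero?**

That is unsafe, because most may retain a prolonged rise reaching about a third of wild-type oscillation height. Evidence is sparse, so the team should record both genotypes without the candidate.

**3. What should replace percentages?**

They should compare waveform, maximum and area of (F − F0)/F0 during the response's first minute, measuring F0 before norepinephrine.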